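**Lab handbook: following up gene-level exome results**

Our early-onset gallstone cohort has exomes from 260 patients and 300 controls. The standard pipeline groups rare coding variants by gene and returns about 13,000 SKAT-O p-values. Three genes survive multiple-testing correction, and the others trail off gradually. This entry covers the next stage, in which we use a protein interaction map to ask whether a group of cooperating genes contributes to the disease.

Run HotNet2 on a shortlist. It mainly filters the genes you supply, because too little heat diffuses to rescue the rest.

1. Sort all m p-values in ascending order and calculate q(i) = min over j ≥ i of m × p(j)/j, to estimate false discovery rates.
2. Keep network genes with q < 0.5. Requiring 0.05 discards the modest signals that connectivity could support.
3. **If fewer than 20 pass, take the 20 network genes with the smallest p-values.** This is the usual outcome. Weak tests still rank many causal genes highly, and shorter lists may not run. Do not pad to 50 or 100, since most reported genes may then be false, or cut at a local FDR inflection, which is unstable.
4. Assign these genes heat −log p and all others zero, so that stronger evidence counts more.
5. Report all four edge thresholds (δ) and which genes persist, because no accepted rule selects one.
6. Inspect each member's own evidence, since null genes can join significant subnetworks. List strong isolated hits separately, since HotNet2 misses them.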